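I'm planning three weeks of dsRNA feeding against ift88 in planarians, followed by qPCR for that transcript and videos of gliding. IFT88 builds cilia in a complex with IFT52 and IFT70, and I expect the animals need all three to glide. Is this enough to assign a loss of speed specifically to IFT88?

Losing IFT52 or IFT70 could slow your animals too. Rbp RNAi in fly larval motor neurons depletes its partners, roughly halving unc-13 mRNA and reducing active-zone Unc-13A even further. Should the reason be that partners are regulated together, your complex could be vulnerable as well. Add qPCR and staining for both partners, against animals fed control dsRNA, with replication sufficient for a 30–50% drop. Favor IFT88 if the intervals rule out meaningful losses. If either partner drops, describe the slowing as a combined perturbation.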